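Add 5% water to the methanol used in a hexane cleanup of tissue lipids, and your ceramide signal can fall by about half. The ceramides still exist, but more of them now sit in the hexane layer that you pour away with the fat.

Likewise, a crab's hormone-storage organ can seem nearly emptied at the molt simply because it tears easily then, and its hormone-rich parts never reach the tube. Each time, a change in recovery poses as a change in amount.

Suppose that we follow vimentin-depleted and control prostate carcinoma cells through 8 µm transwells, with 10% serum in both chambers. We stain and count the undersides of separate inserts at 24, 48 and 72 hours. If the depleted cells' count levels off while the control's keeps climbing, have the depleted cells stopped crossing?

We are again inspecting just one destination. The lower well is our hexane layer, and depletion, like the molt, may make the target easier to lose. A level count could mean that cells are leaving the underside as fast as they arrive, and we would mistake continuing traffic for a halt.

Over these times carcinoma cells do cross and fall off, and losing vimentin can increase the number below. So at each harvest, count the fixed well floor and the viable floating cells as well. Scale field counts by surface area and plot the combined total. If it keeps rising, repeat with mitomycin C titrated to stop division without killing cells. A rise that persists means that the cells are still crossing.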